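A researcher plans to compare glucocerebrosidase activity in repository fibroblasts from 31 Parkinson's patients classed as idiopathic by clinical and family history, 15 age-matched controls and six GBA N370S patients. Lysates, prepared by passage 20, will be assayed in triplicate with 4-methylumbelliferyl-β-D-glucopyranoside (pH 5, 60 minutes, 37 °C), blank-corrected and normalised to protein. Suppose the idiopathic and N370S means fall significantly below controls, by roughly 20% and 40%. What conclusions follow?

Let's follow the enzyme from donor to fluorescence reading. We start with patients called idiopathic from their histories, which doesn't exclude GBA variants, because many carriers have no affected relatives. Could hidden carriers explain the result? If each loses about 40% of activity, we would need half the group to be carriers to lower its mean by 20%. At a more typical 5 to 15%, we get a drop of roughly 2 to 6%. Sequencing is worthwhile, particularly if the repository is rich in Ashkenazi donors, but carriers probably explain only a small part.

Next, the cell makes the enzyme, folds it in the endoplasmic reticulum and sends it to lysosomes with LIMP-2. Some may be retained, degraded or secreted along the way. Lysis then pools whatever remains, and some membrane-associated enzyme could be lost if we discard a pellet. Identical preparation should lose a similar fraction in every group, so we have no reason to expect a 20% bias. What we do lose is information about where the enzyme was.

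Then the substrate becomes fluorescent 4-methylumbelliferone. Non-lysosomal GBA2 can also produce it, but at pH 5 in fibroblasts the lysosomal enzyme dominates. A small shared background would slightly shrink the percentage differences, and a conduritol B epoxide control would estimate it. The 40% fall in the N370S group is about what we expect for heterozygotes, which supports the assay's specificity.

We can therefore conclude that these clinically idiopathic fibroblasts have, on average, about 20% less glucocerebrosidase activity per unit protein, a smaller apparent deficit than in N370S cells. That suggests reduced activity extends beyond known mutation carriers, with genotyping needed to confirm it. It doesn't establish that every patient is affected, that neurons behave likewise or that the deficit causes disease. Enzyme abundance, LIMP-2 and a second lysosomal hydrolase are the useful next measurements.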